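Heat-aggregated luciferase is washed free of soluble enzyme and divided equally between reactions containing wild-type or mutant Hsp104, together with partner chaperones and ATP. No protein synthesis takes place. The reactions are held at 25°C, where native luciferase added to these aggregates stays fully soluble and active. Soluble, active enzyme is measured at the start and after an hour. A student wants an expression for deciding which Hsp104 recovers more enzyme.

Begin with the balance for soluble enzyme S: dS/dt = recovery − capture. For prion aggregates, capture equals k × ends × S, with k the conversion rate constant. It continues after synthesis stops, so in weak variants extra release may only erase a decline.

Here, native luciferase stays soluble beside the aggregates, so capture is zero. Integrating leaves amount recovered = S(after) − S(before). The simple rise is therefore the right measure. Subtract a blank without chaperones and compare replicate rises. The Hsp104 giving the larger rise recovers more enzyme.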